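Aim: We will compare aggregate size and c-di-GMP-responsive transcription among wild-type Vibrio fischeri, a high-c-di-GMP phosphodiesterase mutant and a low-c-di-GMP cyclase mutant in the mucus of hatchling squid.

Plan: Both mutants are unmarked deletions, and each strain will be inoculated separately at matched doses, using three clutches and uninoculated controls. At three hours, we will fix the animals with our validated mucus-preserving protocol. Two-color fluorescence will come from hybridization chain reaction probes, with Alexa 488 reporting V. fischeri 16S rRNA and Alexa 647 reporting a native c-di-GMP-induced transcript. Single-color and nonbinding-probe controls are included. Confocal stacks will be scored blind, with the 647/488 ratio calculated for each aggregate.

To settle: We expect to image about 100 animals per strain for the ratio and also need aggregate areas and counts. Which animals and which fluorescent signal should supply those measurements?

The animals that give us a ratio will be only some of those we inoculate, because a ratio requires an aggregate. If the cyclase mutant aggregates poorly, many of its squid may carry only scattered cells. Counting aggregates only in animals that yielded a ratio would drop those zeros and make the mutant look more like wild type. That affects which stacks we keep, but it gives us no reason to raise a separate cohort. Our fixation preserves the mucus, and the stacks already contain the sizes and numbers we need.

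The two channels are not equally suited to drawing outlines. We expect Alexa 647 to follow c-di-GMP, so using it would probably enlarge the phosphodiesterase mutant's aggregates and shrink or miss the cyclase mutant's. A difference in transcription would then pass for a difference in size. The 16S target is abundant and should mark cells whether or not the induced transcript is on.

Could the 488 signal also miss some cells? Ribosome content varies with growth state, and dense matrix could slow probe entry. At three hours, though, we would expect even slowly growing cells to retain plenty of rRNA, and a dim center would hardly move an aggregate's outer boundary. These effects bear more on the ratio than on area. Our uninoculated and nonbinding-probe controls will reveal host fluorescence and probe trapped in mucus, while the single-color controls cover bleed-through. Since each strain is inoculated separately, we need no further label to tell them apart, and a GFP cohort would cost animals while losing the pairing of size and transcription within each aggregate.

We can be quite confident in the straightforward plan. We will take areas and counts from the same roughly 100 animals per strain, outlining aggregates in the Alexa 488 channel with one rule for all strains and reading the ratio within those outlines. Animals without aggregates will stay in the counts as zeros, and the analysis will group aggregates by animal and clutch.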